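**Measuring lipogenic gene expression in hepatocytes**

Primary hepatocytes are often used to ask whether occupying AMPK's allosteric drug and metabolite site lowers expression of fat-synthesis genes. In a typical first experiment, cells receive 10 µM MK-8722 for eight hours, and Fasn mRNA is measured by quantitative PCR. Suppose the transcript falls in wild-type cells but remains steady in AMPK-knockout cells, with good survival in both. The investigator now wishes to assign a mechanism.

This result establishes a requirement for AMPK but leaves the route of activation open. Concentrated MK-8722 can restrict mitochondrial ATP production in surviving cells, and the resulting AMP stimulates the same kinase. Deleting AMPK abolishes both inputs.

The main remedy is careful dosing. Expose hepatocytes to a series spanning 0.1 to 10 µM, retaining the intended medium and eight-hour incubation. Include phenformin to show the pattern produced by energy stress. Probe for phospho-ACC, phospho-raptor and AMPK phospho-Thr172, and adopt the lowest concentration at which the first two are strong and the third remains close to control. Measure Fasn again at that concentration. When titration is impractical, about 1 µM is a reasonable default.

An increase in Thr172 phosphorylation should prompt a respiration measurement, since it may reflect either stress or protection of the site from phosphatases. The default dose derives from short treatments of other cell types, so its suitability for prolonged hepatocyte experiments needs checking. Repression seen only at high doses should not be assigned to allosteric activation alone.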